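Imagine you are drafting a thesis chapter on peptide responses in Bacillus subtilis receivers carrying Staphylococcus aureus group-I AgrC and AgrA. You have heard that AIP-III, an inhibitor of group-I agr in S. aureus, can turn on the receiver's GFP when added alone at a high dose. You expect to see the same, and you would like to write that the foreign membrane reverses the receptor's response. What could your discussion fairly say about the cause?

You can state the effect firmly: AIP-III activates this receiver, though less than cognate AIP-I does. The membrane, however, is one of two possible explanations. AgrC may respond differently outside its native membrane, which would fit with AIP-III also activating the receptor in vitro. Or AIP-III may be a weak partial agonist in either host, with that activity concealed in native cells by their own AIP.

Simply comparing your receiver with ordinary S. aureus cannot separate these, because you also change AIP production, plasmid induction and feedback. To settle whether the host is responsible, build matched AIP-free reporters in both species and give them the same doses. Activation in both would favour partial agonism, while activation only in Bacillus would point to the host.

For the chapter itself, show your window using uninduced, induced and AIP-I-treated induced cells. Report AIP-III alone and against AIP-I, checking with known inhibitors that competition works in this receiver. Then write that AIP-III activates the receiver, offer both explanations, and base its native classification on an S. aureus reporter.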